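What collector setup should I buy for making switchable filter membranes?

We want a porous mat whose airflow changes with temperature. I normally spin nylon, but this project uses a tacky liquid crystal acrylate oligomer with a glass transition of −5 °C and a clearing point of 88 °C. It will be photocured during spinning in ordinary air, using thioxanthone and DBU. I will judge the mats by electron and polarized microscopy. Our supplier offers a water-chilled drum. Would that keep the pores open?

Try an infrared lamp on your existing drum first, and bring its surface to about 50 °C.

Nylon sets as its solvent leaves. Your oligomer stays soft when dry, so the pores keep closing until it crosslinks. Chilling would slow that flow but could also delay the reaction that stops it. Moderate heat can give sharper fibers and better mesogen alignment, most likely through quicker polymerization and less interference from oxygen. You would still be well below your clearing point, assuming you measured it uncured.

Keep the surrounding air near 26 °C, and begin with a surface speed of 8 m/s and 365 nm illumination at 0.4 W/cm². Help gelation along with 8–16% thioxanthone and 12–20% DBU relative to oligomer mass, and use short diacrylates branched with tetrathiol.

This advice has only qualitative backing in one chemistry, and chilled drums remain untested. Make one membrane with the heat and one without, wash both in dichloromethane, and then compare pore openness and birefringence. Confirm the winner with X-ray scattering and load-free heating cycles before buying anything.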